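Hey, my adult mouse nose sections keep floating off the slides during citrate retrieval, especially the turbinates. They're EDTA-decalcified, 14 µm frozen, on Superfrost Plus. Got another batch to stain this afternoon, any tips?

Boiling is the likeliest culprit, so try citrate at 70 to 80°C in a water bath for 30 to 40 minutes, and let the slides cool in the buffer.

- Dry them first for 30 minutes at room temperature, then 30 to 60 minutes at 50 to 55°C.
- Fix the dried sections in 4% PFA for 10 minutes and rinse before retrieval.
- Wash gently with the slides flat, since turbinates have little contact with the glass.
- Try one slide without retrieval, as many antibodies don't need it on frozen sections.

Run a spare through the heating before committing the batch, and include a known positive, since gentler retrieval can weaken staining. If they still lift, cut the next batch onto Superfrost Plus Gold and dry overnight.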